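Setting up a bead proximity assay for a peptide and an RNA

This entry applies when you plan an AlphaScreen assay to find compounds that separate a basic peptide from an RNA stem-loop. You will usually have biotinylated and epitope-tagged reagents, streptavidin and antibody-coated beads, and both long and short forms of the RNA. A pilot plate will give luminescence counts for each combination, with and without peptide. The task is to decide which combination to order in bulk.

1. Leave the counts unranked at first. In Tat peptide-TAR TR-FRET, streptavidin detection on either partner stays bright without the RNA's binding bulge, as does full-length RNA. The dimmer combination of FLAG-peptide, europium anti-FLAG and a short Cy5 hairpin responds to inhibitors. This is known for one pair in one buffer, so find out how your beads behave through the next three steps.

2. In every candidate design, replace each partner in turn with an identically labeled binding-site mutant. Counts should drop well toward the no-peptide level. This matters most, because omitting peptide cannot show whether the signal needs the binding site.

3. Add excess unlabeled wild-type peptide or RNA. Counts should fall, since a screen needs a displaceable signal.

4. Add unlabeled mutants in parallel. Counts should hold, which shows that the competition is specific.

5. Titrate reagents only for designs that pass, or you may be maximizing nonspecific signal. Calculate Z′ against competitor-treated wells, because they represent what a hit must do.

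6. Order a design that meets all three checks, even if it is the dimmest. If none does, change the capture system or RNA construct and repeat the pilot.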